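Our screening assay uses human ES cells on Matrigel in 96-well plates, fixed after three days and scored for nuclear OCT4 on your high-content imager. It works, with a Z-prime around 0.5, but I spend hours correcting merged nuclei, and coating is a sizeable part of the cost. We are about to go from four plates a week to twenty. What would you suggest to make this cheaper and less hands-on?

I'd move to 384-well plates and stop correcting nuclei. Twenty plates become five, roughly halving coating and medium use. Start around 1,500 to 3,000 single cells per well in 50 µl, with Y-27632 for the first day, and fill the outer wells with PBS.

Score OCT4-positive area as a fraction of total DAPI area, which makes merged nuclei irrelevant, and use DAPI area to flag toxicity. Try this on existing images first. If you need per-cell counts, batch them through StarDist or Cellpose.

For coating, test half your current Matrigel concentration against vitronectin at 0.5 µg/cm². Laminin-511 E8 added to the cell suspension eliminates precoating, but compare prices. Or pilot 10,000 cells/cm² with continuous 10 µM Y-27632, which loosens junctions so cells grow separately, on untreated polystyrene in fibroblast-conditioned medium or poly-D-lysine in mTeSR. This isn't widely established and could alter hits, so check OCT4 and known actives.

A bulk dispenser and a directly conjugated OCT4 antibody will save more time. Before switching, confirm that Z-prime holds on two control plates, since 0.5 leaves little margin.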